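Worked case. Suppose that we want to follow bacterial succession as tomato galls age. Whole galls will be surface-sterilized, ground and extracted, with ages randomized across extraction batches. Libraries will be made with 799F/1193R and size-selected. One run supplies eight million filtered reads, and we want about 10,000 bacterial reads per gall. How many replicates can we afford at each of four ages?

Batch effects are the customary worry in a time series, but randomization keeps them from tracking age. The weak point is the step from reads purchased to reads usable, in a sample where the target is scarce. An instrument that samples a mixture spends its capacity on everything admitted, so even a partly excluded background can take most of it.

Simple division gives 800 libraries, or 200 per age. However, ground galls contain abundant chloroplast and mitochondrial rRNA genes. Discriminating V5–V7 primers with size selection can remove nearly all their reads in poplar or olive while leaving more than 90% host reads in tomato galls. Our 800 libraries might hold only a hundred bacterial reads apiece, too few to reveal uncommon early colonists.

Because laboratories get mixed results, the replicate number must wait for a sequenced pilot of our own galls. Calculate f, the bacterial fraction of reads. If host reads dominate, design oligos that exactly match the rRNA genes of the organelles found, cap them with a 3′ C3 spacer, and include them as blockers in the first PCR. Start at five to ten times the primer concentration and tune this together with annealing temperature. Blocking both organelles can improve f roughly twentyfold, so measure it again on about three extracts with and without blockers.

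Finally, allow at least 10,000/f reads per gall, using the lowest f. If that were 0.125, each gall would need 80,000 reads, and the run would hold 100 libraries: 24 replicates per age, with four places for controls.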